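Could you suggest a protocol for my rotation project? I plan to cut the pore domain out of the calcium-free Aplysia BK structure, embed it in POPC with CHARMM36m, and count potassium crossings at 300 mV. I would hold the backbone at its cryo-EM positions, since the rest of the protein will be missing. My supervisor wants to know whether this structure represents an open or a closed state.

You would wrongly conclude that it is open, because restraining the inner helices makes this pore conduct like the open one. Once released, it compacts slightly, loses most of its cavity water and passes about a tenth of the current. The released open pore keeps conducting.

Restrain the backbone for the first 50 ns only, run 200 ns without restraints or voltage, and then count crossings unrestrained. Keep lipids out of the cavity throughout. Put the calcium-bound open structure through identical steps, and base your assignment on that comparison.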